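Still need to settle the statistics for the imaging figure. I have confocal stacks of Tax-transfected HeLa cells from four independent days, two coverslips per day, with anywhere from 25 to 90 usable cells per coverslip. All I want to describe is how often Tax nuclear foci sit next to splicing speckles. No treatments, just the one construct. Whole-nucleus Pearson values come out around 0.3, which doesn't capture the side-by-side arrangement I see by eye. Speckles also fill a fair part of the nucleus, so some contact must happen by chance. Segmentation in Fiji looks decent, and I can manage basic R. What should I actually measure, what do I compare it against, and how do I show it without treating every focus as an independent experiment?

Measure the fraction of Tax foci in each nucleus that sit next to a speckle, using 3D edge-to-edge distances from DiAna or the 3D ImageJ Suite. Fix the cutoff beforehand, say 0.2 µm, and score foci centered inside speckles separately. Check channel registration with beads, and call it proximity, since confocal can't resolve contact.

For chance, randomly reposition each nucleus's foci about 1,000 times, keeping their sizes and leaving the speckles fixed. Exclude nucleoli from the available space, or you'll exaggerate the association. Each cell then has an observed fraction, an expected fraction and their difference.

Average cells within coverslips, then the two coverslips within each day, giving n = 4. Report the mean difference with its 95% confidence interval, which t.test(observed, expected, paired = TRUE) gives from the day means. A mixed model is only worthwhile if you want cell-level covariates, such as Tax intensity.

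Plot cells as faint points colored by day, with the four paired observed and expected means on top, beside a single optical section and zoomed inset. Add cumulative distance curves for real and shuffled foci to show whether the result depends on your cutoff, and drop Pearson.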